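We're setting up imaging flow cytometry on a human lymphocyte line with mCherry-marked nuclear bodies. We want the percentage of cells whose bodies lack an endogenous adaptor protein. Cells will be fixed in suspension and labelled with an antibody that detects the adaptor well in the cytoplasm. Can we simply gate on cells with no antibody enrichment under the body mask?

**Top answer:** That gate could include cells whose adaptor goes undetected. By microscopy, one p32 antibody misses an overexpressed fusion's nuclear puncta despite staining it elsewhere, so check your own assay.

Express a nuclear GFP-adaptor fusion retaining the epitopes in your line. Use the identical antibody and suspension protocol, with a distinguishable secondary. Confirm diffuse fusion staining, select GFP-enriched bodies, and measure antibody enrichment there. Anti-tag staining is no replacement. If the signals coincide, name your gate "no detectable enrichment". If they don't, or GFP never enters the bodies, report recruitment as undetermined.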